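Partial inhibition of a chemically modified transporter is easily read as proof that the modified protein still works. If the reactive site faces the cytoplasm, however, many molecules may never have been modified. Permeabilising the membrane with enough detergent can make inhibition complete.

Likewise, bacteria in implanted catheter pieces can survive an effective antibiotic, probably because host tissue blocks the bore. Pieces opened lengthwise give a fairer test. In each case, the dose added overstates the dose delivered.

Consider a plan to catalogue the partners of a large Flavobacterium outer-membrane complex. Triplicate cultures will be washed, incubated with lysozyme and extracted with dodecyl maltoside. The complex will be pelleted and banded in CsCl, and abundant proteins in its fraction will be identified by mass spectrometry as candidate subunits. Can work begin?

The only digestion takes place across a membrane, where restricted entry can spare much of a substrate. Lysozyme stands in the position of the modifying chemical, and peptidoglycan in that of the inward-facing site. Experience with these preparations suggests that spared wall tethers OmpA-like proteins into particles that band alongside the complex. The catalogue could gain false subunits, reproducibly enough to survive replication.

Digestion should follow extraction. Lyse in 1% dodecyl maltoside, clarify, and collect the 140,000 × g pellet. Resuspend it in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, incubate at 37 °C for 15 minutes, and repeat the spin before banding. If several abundant hits still share a peptidoglycan-binding domain, revisit the digestion before calling them partners.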